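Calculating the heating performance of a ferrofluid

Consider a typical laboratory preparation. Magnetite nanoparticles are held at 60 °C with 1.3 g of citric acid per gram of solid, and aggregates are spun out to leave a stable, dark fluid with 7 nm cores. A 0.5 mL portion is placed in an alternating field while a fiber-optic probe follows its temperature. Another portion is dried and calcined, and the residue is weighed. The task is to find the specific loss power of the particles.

A quick division of power by the calcined mass could understate the particles' performance about twofold. Warm citric acid turns part of the oxide into complexes and ultrasmall fragments that barely heat, yet end up in the residue. The proper denominator is the magnetic oxide mass.

To find it, freeze a sealed volume V of the final fluid and record its moment up to about 5 T. Subtract the water and holder contributions, then extrapolate the linear high-field region to zero field to obtain m₀. The concentration is c = m₀/(σV), where σ is the specific magnetization of bare cores of this size, about 50 A·m²/kg. Then

SLP = (sample heat capacity × dT/dt)/(c × heated volume),

with the mass in grams and the slope corrected for background heating and losses.

The residue provides a check. Convert it to total iron concentration and calculate F = 0.70c/(total iron concentration), which should approach one for a citrate-free control. F varies with preparation and must be measured for each batch. Quote it alongside SLP, the field amplitude, the frequency, and σ with its uncertainty.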